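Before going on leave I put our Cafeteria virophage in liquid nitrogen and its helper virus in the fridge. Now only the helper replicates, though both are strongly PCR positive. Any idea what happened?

Most likely the freeze and thaw inactivated your virophage, as free mavirus-like particles seem to survive freezing poorly, if at all. Damaged particles still contain amplifiable DNA, so a strong PCR says little about infectivity. The helper replicating shows that it and the host are basically fine.

There are two other possibilities worth checking:

- The helper may have lost titre in the fridge. Few cells would then be infected initially, and a weakened virophage might barely amplify before the culture lyses. Grow a fresh helper lysate and titre it.
- Some virophage may be replicating, hidden by the DNA in the inoculum. Endpoint PCR will miss this, so compare qPCR at time zero and after lysis.

I would combine the test with a rescue attempt. Infect exponentially growing Cafeteria with fresh helper at about 0.1 to 1 infectious unit per cell, and add virophage undiluted, at 1:10 and at 1:100. Include helper-only, virophage-only and uninfected flasks, plus any virophage that was never frozen. Sample at time zero and every day or two for a week. If only the unfrozen material amplifies, storage is the culprit. If the frozen stock now works, the old helper was probably limiting.

Even if copies look flat, pass the lysates through 0.2 µm and carry them through two or three blind passages with fresh host and helper. A few survivors can be enough, and passaging dilutes out the dead DNA.

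If nothing comes back, try any old coinfection lysates in the fridge. Otherwise, infect a host clone carrying integrated mavirus with CroV to reactivate it, or request a chilled aliquot from another lab.

Once it is recovered, keep filtered working stocks dark at 4 °C, ideally using them within two weeks, as their shelf life is uncertain. Leave any remaining vials frozen for now, but don't count on 5 to 10% DMSO or glycerol protecting particles without testing infectivity.

If your virophage integrates, a better backup is frozen cells that carry it. Filter twice at 0.22 µm to remove helper, and add the filtrate to a host with no inducible virophage of its own. Passage for a week, clone by dilution, and cryopreserve clones positive for the virophage polymerase gene. To recover it, thaw, induce with CroV, and amplify the filtrate once at low dose with fresh host and helper. Take one vial through all of this before trusting the archive.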